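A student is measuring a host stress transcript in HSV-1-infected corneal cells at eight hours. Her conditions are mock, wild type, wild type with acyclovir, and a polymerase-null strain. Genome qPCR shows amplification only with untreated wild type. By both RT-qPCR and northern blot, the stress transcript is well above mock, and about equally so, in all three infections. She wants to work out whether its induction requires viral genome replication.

Let G be the number of viral templates and q the average RNA accumulated per template. Total viral RNA is then approximately V = G × q. A polymerase block stops replication and holds G at its input value, which usually lowers V as well.

It follows that a response which disappears under the block has two possible explanations: it needed replication, or it needed a large V. Separating them calls for a nonreplicating virus with high output, such as an ICP4 mutant, and a comparison of V against spike-ins.

Here, however, the response persists. If induction required replication, then an infection without genome amplification would leave the transcript at the mock level. Her qPCR verifies two such infections, and both induce it by two assays. Whatever drop in V occurred, it did not remove the response, so there is no loss to explain.

She should take the ordinary reading and report that induction does not require genome replication in these cells at eight hours. Further mutants and spike-in sequencing are unnecessary for that conclusion.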